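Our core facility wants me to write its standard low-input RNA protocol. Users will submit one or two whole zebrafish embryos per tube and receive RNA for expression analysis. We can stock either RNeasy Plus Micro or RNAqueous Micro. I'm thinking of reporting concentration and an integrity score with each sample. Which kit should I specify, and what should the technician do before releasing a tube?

Concentration and integrity won't tell users whether their RNA contains genomic DNA, so I need to design for that separately.

I'll specify RNeasy Plus Micro and make the gDNA Eliminator spin mandatory. With it, hardly any DNA comes through, and without it, plenty does. I accept a small loss of mRNA intactness. The DNase in the RNAqueous box looks reassuring, but those preparations stay contaminated, and an extra digest doesn't entirely clear them.

For release, the technician will assay 2 ng of RNA by qPCR, omitting reverse transcriptase. The targets will be elfa and loopern4, with primers able to amplify genomic DNA. Every plate needs water and a genomic DNA control that comes up positive. I expect some loopern4 signal even when elfa is silent, because the repeat has many copies per genome.

Tubes with nothing above water pass. Tubes with only weak loopern4 also pass, with further digestion offered. Tubes with detectable elfa or strong loopern4 get Heat&Run and a retest, and persistent failures call for another kit. If the qPCR machine is unavailable, we'll follow RNeasy with Heat&Run before release.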